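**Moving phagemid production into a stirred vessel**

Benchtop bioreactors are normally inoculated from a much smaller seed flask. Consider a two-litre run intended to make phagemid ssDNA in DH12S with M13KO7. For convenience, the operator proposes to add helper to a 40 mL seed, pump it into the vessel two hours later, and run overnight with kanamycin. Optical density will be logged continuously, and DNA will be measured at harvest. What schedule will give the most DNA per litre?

Transferring that seed dilutes infected cells fiftyfold. In flasks, dilution followed by overnight regrowth can reduce ssDNA to undetectable levels, and extra helper does not restore it. Infecting at an OD600 of 0.05–0.1 also gives several-fold less than infecting near 0.6. Helper replication might fail to keep up over many divisions, or infection and kanamycin might be harder on sparse cultures. A healthy growth trace is therefore no assurance of product.

The safer schedule uses an uninfected seed. Grow the full two litres to about 0.6, add roughly 3 × 10¹² plaque-forming units (three per cell), and proceed through selection without topping up the medium.

The advantage of dense infection holds at 200 mL, but a stirred vessel may behave differently, and even flask results depend on the laboratory. Before the run, infect duplicate 20 mL cultures at 0.1 and 0.6, diluting part of each denser one after two hours. Precipitate equal volumes of overnight supernatant, digest with proteinase K, and compare the DNA by electrophoresis. Retain the infected seed if the yields are comparable; otherwise, take the best schedule into the vessel.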